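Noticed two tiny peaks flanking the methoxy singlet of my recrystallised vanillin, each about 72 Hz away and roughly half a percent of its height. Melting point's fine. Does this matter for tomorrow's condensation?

No, those are normal carbon-13 satellites. About 1.1% of the methoxy groups contain carbon-13, which splits their proton signal by roughly 144 Hz, giving a line 72 Hz either side at about 0.55% of the main peak. Use the vanillin as it is tomorrow.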